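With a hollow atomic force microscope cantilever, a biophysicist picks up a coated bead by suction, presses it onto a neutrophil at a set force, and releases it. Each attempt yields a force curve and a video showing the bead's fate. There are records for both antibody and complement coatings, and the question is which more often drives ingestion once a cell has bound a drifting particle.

Engulfment counts reflect both the coating and the encounter. Micropipette placement can hide C3b's disadvantage against IgG, and cantilevers plausibly do likewise. Keep them for mechanics, and check frequency by shaking cells with fluorescent beads at matched, nonsaturating opsonin densities.

Mean cellular fluorescence above background then has internal and external parts, U = I + E. Quenching a chilled aliquot from outside leaves Q = I + rE, where r is the proportion of signal that free beads retain. Eliminating E gives I/U = (Q/U − r)/(1 − r). Provided ingestion preserves brightness, this is the internalized fraction by which to rank coatings.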